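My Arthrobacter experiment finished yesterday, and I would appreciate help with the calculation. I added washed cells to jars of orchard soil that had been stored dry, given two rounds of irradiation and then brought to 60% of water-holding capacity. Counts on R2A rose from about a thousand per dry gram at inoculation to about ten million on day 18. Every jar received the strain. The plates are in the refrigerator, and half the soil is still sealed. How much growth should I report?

Your totals imply about 13 doublings, but for now that is only an upper bound, and it does not show that your strain grew. Repeated irradiation can still leave living cells in dry soil. As a matter of arithmetic, ten survivors per gram doubling twice daily would pass a million within nine days, while being invisible in your starting count.

Begin with the refrigerated plates. Sort the colonies by type and run strain-specific PCR on representatives of each, including those from day zero. Pink colonies hint at *Deinococcus*, although color proves nothing. Then report log2(fN/N0), using the confirmed final fraction f, the final total N and the confirmed starting count N0.

Also set up several jars of the sealed soil today without bacteria. Match the original moisture and temperature, sample through day 18, read the plates for at least a week and state your detection limit.

If these stay blank and the PCR agrees, the 13 doublings stand. If they grow, your strain may have faced competition, so measuring its growth alone requires a repeat in autoclaved, retested soil.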